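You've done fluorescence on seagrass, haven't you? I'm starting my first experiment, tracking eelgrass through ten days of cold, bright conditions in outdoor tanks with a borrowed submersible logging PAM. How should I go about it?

I haven't done fieldwork myself, but I would build this around predawn Fv/Fm for lasting photoinhibition and midday ΦPSII for daily light pressure.

- Acclimate the shoots for a week, then record three baseline days.
- Compare cold and ambient tanks, ideally bright and shaded, with at least three tanks per treatment. Log temperature and light at leaf height.
- Measure the middle of the second or third youngest leaf, gently wiped free of epiphytes. Fix the probe distance and angle without shading the spot.
- Zero the instrument in tank water, keep the measuring light weak, and check that a pulse of about 0.8 seconds gives a plateau.
- Log every 60 minutes by day, but only once or twice at night, since more frequent pulses can depress yield in cold, bright conditions and mimic cold injury. The limit for eelgrass is uncertain, so compare predawn Fv/Fm at the logged spot with similar unlogged leaves throughout, and lengthen the interval if it falls behind.
- Add three to five recovery days to see whether the effect reverses.

Healthy predawn values are usually around 0.75 to 0.80. With only one sensor, prioritise spot readings on about five shoots per tank, because one logged leaf gives no replication. If predawn visits are impractical, use dark clips for 20 to 30 minutes at a fixed time, accepting that some quenching will remain.

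Run a 48 hour trial to check the battery and clock. Inspect the holder daily, since a slipped or fouled leaf can look convincingly stressed.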